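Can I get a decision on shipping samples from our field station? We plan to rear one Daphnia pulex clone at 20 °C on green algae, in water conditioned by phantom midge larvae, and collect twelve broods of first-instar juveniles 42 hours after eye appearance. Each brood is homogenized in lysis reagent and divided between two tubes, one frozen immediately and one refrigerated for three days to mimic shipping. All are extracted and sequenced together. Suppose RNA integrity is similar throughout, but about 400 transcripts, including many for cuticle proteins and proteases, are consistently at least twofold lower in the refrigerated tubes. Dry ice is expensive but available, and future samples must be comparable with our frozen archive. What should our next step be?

Cuticle proteins and proteases change sharply around a moult, so those transcripts first suggest a difference in developmental timing. A few hours could matter in a first-instar juvenile. But each pair of tubes came from one homogenized brood, so age, food and predator exposure are shared within the comparison. Extracting and sequencing everything together also makes a batch effect unlikely.

Could the animals' cells have kept developing in the refrigerator? A denaturing lysis reagent stops transcription within seconds to minutes of reaching them, and these animals are less than a millimetre long even before homogenization. Three days of continued regulation is implausible. Chance is also a poor explanation for twofold differences that recur across twelve broods.

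That leaves what happens to the RNA in the tubes. Halving a transcript in 72 hours takes a loss of only about 1% per hour, so slow damage within incompletely dispersed fragments could matter in the refrigerator while nearly stopping in the freezer. Similar integrity scores do not exclude this, because they mainly describe ribosomal RNA. Freezing and thawing might also release extra RNA from tissue attached to the cuticle. If that tissue holds a small share of total RNA but most copies of certain transcripts, their recovery could double with little change in overall quality.

These data do not separate those mechanisms, but both would make refrigerated samples differ from your archive. Dropping the 400 transcripts would be costly, since cuticle genes may be central to the response to midge larvae. A numerical correction would assume that real shipments reproduce the time and temperature of your refrigerator. Meanwhile, dry ice is largely a cost per box, which many small tubes can share.

Freeze the homogenates immediately, just as you did for the archive, and ship them in batches on dry ice. Pack enough to cover a two-day delay, and have the recipient confirm that some remains on arrival. I am confident in that decision, though unsure of the mechanism, and I would not delay shipping to investigate it.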